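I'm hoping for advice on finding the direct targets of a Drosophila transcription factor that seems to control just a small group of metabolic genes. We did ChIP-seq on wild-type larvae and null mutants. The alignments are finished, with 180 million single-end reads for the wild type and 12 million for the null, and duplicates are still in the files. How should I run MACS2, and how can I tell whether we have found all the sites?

Start by thinning the ChIP library. It is fifteen times deeper than your null, and MACS2's depth correction does not behave like a real reduction in reads. Using everything could leave you with only about half the sites.

1. Before deduplicating, make five subsets of about 14 million reads: `for s in 1 2 3 4 5; do samtools view -b -s $s.08 wt.bam > sub$s.bam; done`.
2. Call each against the null with `-g dm -q 0.05`.
3. Call the complete file too, since the loss is poorly documented across factors and software versions. If it returns fewer peaks, rely on the subsets.
4. Get fragment length L from strand cross-correlation, then rerun the subsets using `-p 0.001 --scale-to large --nomodel --extsize L`. Most candidates will be noise.
5. Apply irreproducible discovery rate analysis to all ten pairs, retaining peaks that consistently pass 0.01. A match with step 2 suggests your cutoff isn't what keeps the list short. If they differ, vary the subset depth.

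Finally, browse related genes for weak sites, list those separately, and validate by ChIP-qPCR against the null.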